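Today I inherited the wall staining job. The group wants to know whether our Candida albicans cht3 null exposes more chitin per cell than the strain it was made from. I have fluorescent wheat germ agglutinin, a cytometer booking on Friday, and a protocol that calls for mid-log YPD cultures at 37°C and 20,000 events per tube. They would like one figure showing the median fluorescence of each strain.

Normally I would stain the broth cultures and compare medians, but that would compare mutant clusters with much smaller parental particles. Several joined cells look brighter even if their walls are identical. Dropping to 30°C won't free them, and a tight gate might retain only an odd minority.

Better to grow cells that come apart. Both strains will go on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, then on fresh plates for 14 hours. I'll lift them directly into PBS, wash and stain, with no liquid subculture.

Separation on this agar is only qualitatively documented, so I'll count cell bodies across a few hundred particles each, keeping a broth-grown mutant as the clumped reference. On Friday I'll gate area against width, forward scatter before side scatter, and compare singlet fractions.

My legend must state the medium and growth phase. A real wall difference in exponential broth cultures might vanish on plates. If the group needs that condition specifically, I'll measure individual cells by microscopy.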